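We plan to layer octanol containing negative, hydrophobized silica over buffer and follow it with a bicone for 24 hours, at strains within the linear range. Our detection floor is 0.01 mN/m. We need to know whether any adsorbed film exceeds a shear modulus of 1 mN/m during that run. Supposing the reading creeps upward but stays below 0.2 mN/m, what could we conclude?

Sensitivity is the usual doubt about a low reading, but your floor is a hundredfold below your threshold.

The subtler issue is that your signal includes whatever lies beside the thing of interest. Vesicle preparations similarly gain apparent RNA cargo from virus collected with them. Here, water dissolving in octanol probably aggregates the silica, which can sink onto the interface despite repulsion and keep raising the modulus. Your creep could well be sediment.

However, sediment adds to the reading, and you are asking for a ceiling. If film and deposit together stay below 0.2 mN/m, the film cannot have reached 1 mN/m. Settling tests and tension measurements couldn't change that answer. Run as planned, and report that any film remained below your threshold over those 24 hours.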